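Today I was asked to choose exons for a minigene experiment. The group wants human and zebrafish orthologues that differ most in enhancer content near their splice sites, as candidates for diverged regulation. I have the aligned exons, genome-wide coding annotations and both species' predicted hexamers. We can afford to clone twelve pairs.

Fish and mammals favour much the same amino acids near splice sites, yet the zebrafish RESCUE-ESE list leans towards those avoided there. My top candidates could therefore just reflect mismatched lists. Before ranking anything, I'll inspect both lists for excess C and scarce A. Using all internal exons, I'll calculate each amino acid's frequency slope with distance and check that codon enrichment in the hexamers rank-correlates negatively with it. If a list fails, I'll put the shared and human sets through that check and clone pairs that stand out under both.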